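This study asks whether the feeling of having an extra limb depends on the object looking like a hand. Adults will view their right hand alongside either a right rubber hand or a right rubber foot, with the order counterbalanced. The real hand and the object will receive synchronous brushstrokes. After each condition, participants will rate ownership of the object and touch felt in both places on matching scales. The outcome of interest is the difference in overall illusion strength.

We will average the two ratings in each condition and compare the averages with a paired t-test.

We considered whether combining them could mask an effect. That risk arises when a visible real hand is paired with a rubber hand from the opposite side, because duplicated touch can persist while ownership weakens. Our control is a foot. It is expected to reduce both sensations, and a combined score is suitable for detecting that change.

For each participant, D will equal the hand average minus the foot average. After inspecting the distribution of D, we will calculate t = mean(D)/(SD(D)/√n), using n − 1 degrees of freedom and a two-sided significance level of 0.05. Only participants who complete both conditions will count toward n. We will report the condition means and the mean of D with its 95% confidence interval.

We expect a large difference, but will set recruitment using a cautious estimate from pilot data. A reliably positive D will indicate a stronger illusion with the hand.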